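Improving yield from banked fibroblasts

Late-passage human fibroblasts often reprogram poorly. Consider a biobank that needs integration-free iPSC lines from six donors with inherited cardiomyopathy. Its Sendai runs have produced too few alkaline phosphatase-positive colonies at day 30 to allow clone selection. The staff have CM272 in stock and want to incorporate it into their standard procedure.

The procedure can keep Sendai or gain CM272, but should not depend on both. Given after Sendai transduction, the drug can eliminate colony formation. It induces interferon response genes, which probably suppress the RNA replication that supplies the reprogramming factors. Because CM272 only helps those factors act, its benefit cannot compensate for their loss, and larger platings are unlikely to rescue the run. Evidence remains sparse, and the mechanism is unconfirmed.

For this biobank, the appropriate route to using CM272 is episomal plasmids. Treat after transfection, starting at 200 nM for 48 hours. Adjust the dose to lower H3K9me2 relative to total H3 while preserving proliferation. Near day 30, compare colonies per cell seeded against vehicle controls matched for donor and vector.

If Sendai is mandatory, omit the drug. Pretreatment with washout is untested and cannot be assumed safe. To examine the combination locally, measure OAS1, MX1 and MX2 after treatment. If they rise, budget for zero treated colonies and commit only three wells per arm, tracking vector RNA and viability during the first week.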